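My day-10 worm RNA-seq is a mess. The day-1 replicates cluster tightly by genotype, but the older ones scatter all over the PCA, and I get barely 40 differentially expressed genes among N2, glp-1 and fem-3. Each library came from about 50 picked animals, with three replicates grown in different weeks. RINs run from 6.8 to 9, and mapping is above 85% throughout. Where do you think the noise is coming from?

My best bet is that the day-10 pools contain different mixtures of animals. By then, some worms are healthy while others are ruptured, colonized by bacteria or nearly dead, and a few sick ones among 50 can dominate stress and immune transcripts. Those proportions vary by genotype and week. N2 pools can also pick up younger descendants, while temperature slips can leave some glp-1 or fem-3 animals fertile. Your tight day-1 replicates suggest that the basic workflow is sound.

Next comes week-to-week variation in food and temperature, which has ten days to accumulate. RNA quality is third: a RIN of 6.8 is usable, but that spread can matter with poly(A) selection, especially at low input.

You can separate these with the data you have. Run the PCA on day-10 samples alone and color it by week, RIN and any recorded losses. Grouping by week calls for a batch term, provided each week included all three genotypes. A trend with RIN and 3′ coverage bias points to degradation, while high duplication and few detected genes suggest low input. Then inspect the loadings. Immune and stress genes suggest sick animals, larval collagens suggest progeny, and germline transcripts in glp-1 suggest incomplete sterility. With nine libraries, add only one covariate.

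For the repeat, grow five or six replicates, with all genotypes side by side on the same plate and bacterial batches. Give everyone, including N2, the same temperature shift, verify sterility, and transfer all strains daily while N2 is laying. Log deaths, bagging and rupture, then collect 100 to 200 intact, responsive animals using written criteria. Wash them quickly, freeze in TRIzol, and extract in one randomized session. Photograph each pool before freezing so that you can trace outliers later.

If any strain has lost more than about a quarter of its animals by day 10, collect at day 6 or 7 instead, since you would otherwise be comparing selected survivors.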